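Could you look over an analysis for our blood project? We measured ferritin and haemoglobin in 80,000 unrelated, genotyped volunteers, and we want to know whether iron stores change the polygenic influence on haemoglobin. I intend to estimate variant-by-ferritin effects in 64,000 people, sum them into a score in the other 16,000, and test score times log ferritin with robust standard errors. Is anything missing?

I would change what you multiply by. Ferritin has its own genetic basis, which haemoglobin might modify. Your scan would pick up those variants, and your product would then have haemoglobin built into it. You could get a convincing result pointing backwards, and robust errors would leave that bias intact.

Keep your split and standardize both traits. Take the additive and interaction scores, S_add and S_int, from your planned scan. Add a discovery scan of log ferritin alone to make its additive score, S_fer. Standardize the scores in the 16,000 and test the product here:

Haemoglobin ~ S_add + log ferritin + S_int + S_int×S_fer + covariates.

Then repeat everything with the traits switched, correcting for both tests. A single significant direction is informative provided the other had reasonable power, although it doesn't prove causation.

Check early that S_fer predicts ferritin, because a weak score makes this approach unsuitable. Since its support is mostly from simulations, run null and one-way scenarios on your genotypes. If only your original model gives a signal, leave the question open.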